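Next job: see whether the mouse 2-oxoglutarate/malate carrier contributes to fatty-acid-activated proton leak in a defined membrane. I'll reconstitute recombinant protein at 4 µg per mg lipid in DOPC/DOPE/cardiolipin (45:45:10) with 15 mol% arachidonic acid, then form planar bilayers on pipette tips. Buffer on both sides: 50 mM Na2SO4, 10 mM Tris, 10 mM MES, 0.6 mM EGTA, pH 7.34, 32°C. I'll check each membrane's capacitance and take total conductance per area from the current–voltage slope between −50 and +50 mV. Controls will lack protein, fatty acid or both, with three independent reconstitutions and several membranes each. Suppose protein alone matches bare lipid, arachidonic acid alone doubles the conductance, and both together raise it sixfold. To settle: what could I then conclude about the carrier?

If I call bare lipid one unit, protein adds nothing and arachidonic acid adds one, so independent effects predict two units. Six leaves four that need both components.

My first concern is which ion carries that current, since sodium and sulfate vastly outnumber protons. Abundance matters little without a pathway, though. Both cross bilayers very poorly, whereas a fatty acid readily carries a proton across in its neutral form and is limited by the return of its anion, a step that a carrier can accelerate. Protein alone opens no detectable pathway, so salt would have to supply most of the extra current through a new, fatty-acid-dependent route. That is possible, but less likely than acceleration of the existing proton cycle.

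Next I wonder whether another ingredient could mimic the interaction. Tris and MES buffer the membrane surfaces, and any neutral Tris that crosses carries no current. EGTA removes divalent metals that would bind cardiolipin and arachidonate. DOPE and cardiolipin affect packing, while the tip, warmth and air could adsorb or oxidise some fatty acid, but the controls share all of these. Residual detergent could accompany the protein, yet it would have to be silent alone and triple the conductance with arachidonic acid. I think that unlikely after proper removal, and I would put the protein-free lipid through the same reconstitution. Capacitance checks guard against thick or abnormal films.

I could conclude that the carrier increases fatty-acid-dependent conductance about threefold in this defined membrane while producing no detectable leak alone, most likely by facilitating proton transport. To establish the ion directly, I would measure the reversal potential under a pH gradient, expecting about 24 mV for 0.4 units if it is fully proton-selective. The result would show that the carrier can support such a leak, leaving its share in mitochondria open.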